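Glance at a week-old culture of mouse granulocyte-monocyte progenitors and you might say that they hardly make dendritic cells. You would be wrong. Their yield peaks after two weeks, probably because several stages intervene. The one-week convention suits a quicker progenitor, and any cutoff chosen for quick performers can disguise delay as inability.

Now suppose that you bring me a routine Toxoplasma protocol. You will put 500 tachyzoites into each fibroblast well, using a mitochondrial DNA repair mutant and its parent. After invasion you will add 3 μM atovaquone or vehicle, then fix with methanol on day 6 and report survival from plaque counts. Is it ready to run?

Ask whose pace chose day 6. It was the untreated parasite's, our equivalent of the quicker progenitor. Your drugged mutant could be the straggler, and you would pronounce it dead while it was still growing.

So change the endpoint first. Parasites with this kind of repair defect can survive constant atovaquone and produce no plaques in the first week. Keep your invasion step, keep the drug on, and resist shortening the exposure. Look for healthy vacuoles in spare wells on days 5 and 7. Put your vehicle wells on separate plates and fix those on day 6, but give the treated plates of both strains until about day 12.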